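When early chick embryos are dosed with DMSO through the air sac, practical experience is that more die if the egg stays upright afterwards, even for a few minutes. Injecting a whole tray blunt end up, or standing eggs while the dose soaks in, creates just that wait. It puts vehicle controls at risk too, and if one group waits longer, deaths from handling can be mistaken for compound toxicity.

**What should I do?**

Finish each egg before touching the next. Have melted paraffin wax and a horizontal rack ready. For day 4 embryos, deposit 20 µl onto the inner shell membrane, seal the hole and immediately lay the egg on its side. Incubate horizontally, with turning, both before and after dosing.

With this routine, roughly nine in ten initially healthy embryos survive to day 18. The recommendation rests on successful use rather than a side-by-side comparison, so neither the size of the benefit nor a safe waiting time is established.

**Why would position matter?**

One untested explanation is that the embryo floats directly beneath the air sac, where it meets concentrated DMSO. Alternatively, the upright posture and pooled liquid may physically strain the embryo, whatever the solvent. To cover both, keep upright time short before and after injection, and don't count on changing or diluting the solvent.

**What if my protocol requires an upright wait?**

Randomise about 20 DMSO-injected eggs to lie flat immediately and 20 to stand for your longest wait. Include flat, uninjected eggs. Candle blind until your endpoint. If clearly more upright embryos die, drop the wait; this doesn't identify the cause. If both injected groups do badly, check volume and technique, or incubation if uninjected embryos also die, then repeat. If all survive well, a large penalty is unlikely but a modest one remains possible, so keep waits short and equal across groups.

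**How widely does this apply?**

The experience concerns DMSO in the air sac of early chicken embryos. Don't assume waiting is safe with older embryos, other vehicles, smaller volumes, yolk injection or other birds.

**When is upright fine?**

Eggs can be stored blunt end up before incubation, and those outside the dosing experiment can be incubated that way with turning. Holding an egg upright just long enough to inject and seal it is also appropriate. Then lay it flat before picking up the next.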